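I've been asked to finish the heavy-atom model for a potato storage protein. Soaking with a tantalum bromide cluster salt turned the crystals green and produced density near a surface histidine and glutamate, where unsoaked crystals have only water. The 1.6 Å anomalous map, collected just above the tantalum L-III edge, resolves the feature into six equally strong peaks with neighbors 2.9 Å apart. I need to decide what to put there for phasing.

I would worry about identity if this were a lone ion held by histidine and glutamate. Stray zinc can dominate such a site even when it fills only with the added salt, and I would then measure across zinc's edge too. But these six peaks have the spacing of the intact tantalum cluster, which a zinc ion cannot mimic. I'll place the cluster as a rigid group, refine its occupancy and B-factor with scattering factors for this energy, check the residual map, and proceed with phasing.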